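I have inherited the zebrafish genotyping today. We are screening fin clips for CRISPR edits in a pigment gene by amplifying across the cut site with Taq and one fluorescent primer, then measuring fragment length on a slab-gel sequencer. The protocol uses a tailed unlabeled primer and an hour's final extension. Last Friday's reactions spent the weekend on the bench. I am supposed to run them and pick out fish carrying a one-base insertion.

My difficulty is that Taq could have made that very difference over the weekend. After the ordinary A-tail it can add one more untemplated base, whether or not the fragment contains repeats. Partial conversion would make a wild-type fish look heterozygous, and complete conversion would make it look homozygous. Hot loading buffer won't undo this, and the fridge would only have slowed it.

So I'll reamplify, including a known wild type, and load a portion straight away. The rest gets EDTA to about 3 mM right after cycling, to tie up the magnesium. That timing is what I most need to get right.

I don't know whether this amplicon is susceptible. I'll leave some wild-type product untreated for three days beside its quenched twin, then divide the longer peak's height in each lane profile by the sum of both heights. If only the untreated value rises, I'll try a shorter extension, less Taq and an untailed primer, while checking that the peak one base short stays away. I'll choose carriers from the fresh run.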